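Dear colleague,

A hasty reader would blame maternal separation for the low weight and high stress hormone of mouse pups weaned early onto recovery gel. Yet separated pups given moistened chow are nearly normal, so the gel's meagre nutrition may be at fault.

Retinal pigment cells invite a similar misjudgment. In buffer without fuel, their nitric oxide signal ignores red light, but with pyruvate it rises, possibly through better-supplied respiration. Each verdict depends on what the subject was fed.

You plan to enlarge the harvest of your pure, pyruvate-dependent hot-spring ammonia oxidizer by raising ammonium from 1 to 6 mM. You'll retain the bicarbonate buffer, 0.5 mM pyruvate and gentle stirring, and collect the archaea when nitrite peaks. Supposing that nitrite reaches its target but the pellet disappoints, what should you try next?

Before faulting the organism, question its rations, which were chosen for a sixth of the work. Your unchanged medium could be the gel or the empty buffer, making a capable strain seem feeble or ammonium-sensitive.

I would test pyruvate first, though as a protectant rather than a food. *Nitrososphaera viennensis* consumes it in removing peroxide and needs, as a working recipe, half a mole per mole of ammonium. Probably through shortage, its counts can stall beneath a rising nitrite curve. Your strain may differ, so compare 3 mM pyruvate with 0.5 mM, counting cells alongside nitrite. A shortage should show as an earlier plateau at 0.5 mM.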